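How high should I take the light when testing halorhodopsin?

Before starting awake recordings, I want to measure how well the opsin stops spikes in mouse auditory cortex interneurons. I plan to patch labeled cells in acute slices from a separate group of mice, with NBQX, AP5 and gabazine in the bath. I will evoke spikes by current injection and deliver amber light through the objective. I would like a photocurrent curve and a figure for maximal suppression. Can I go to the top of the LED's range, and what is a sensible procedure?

Yes, use the whole range. The reason for restraint applies to awake auditory cortex, where silencing interneurons strongly with halorhodopsin can remove sound responses and leave the network bursting long afterward. A bright calibration there may compromise all the later trials, including the controls.

Your bath blocks fast excitatory and inhibitory transmission. You are measuring one cell's response to its own opsin, and that measurement does not depend on an intact network state.

1. Measure the power under the objective at each setting and divide it by the illuminated area to obtain mW/mm².
2. Patch a labeled interneuron and note its resting potential, input resistance and access resistance.
3. In voltage clamp, hold a fixed potential and deliver identical brief pulses from low to maximum intensity. Let the holding current recover between them.
4. Plot peak and sustained photocurrent against intensity, since the current can decline during a pulse.
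5. In current clamp, find a current step that gives reliable spiking. Alternate lit and unlit steps at each intensity, including the light duration you intend to use in vivo.
6. Calculate percent suppression as 100 × (1 − lit spike count / unlit spike count), using equal time windows. Count any rebound spikes after the light separately.
7. Repeat the initial cell measurements and apply your normal recording quality criteria.

Choose the intensity afresh when you move to awake mice, because the same brightness need not give the same silencing. The bursting concern comes from a single lab without quantification, and other labs' results are mixed, so check it in those animals. Record before any light, work up from dim pulses to the first clear increase in spontaneous firing, and verify that unlit activity remains as it was.

For these slices, go to maximum and report both the curve and the greatest suppression you reach.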